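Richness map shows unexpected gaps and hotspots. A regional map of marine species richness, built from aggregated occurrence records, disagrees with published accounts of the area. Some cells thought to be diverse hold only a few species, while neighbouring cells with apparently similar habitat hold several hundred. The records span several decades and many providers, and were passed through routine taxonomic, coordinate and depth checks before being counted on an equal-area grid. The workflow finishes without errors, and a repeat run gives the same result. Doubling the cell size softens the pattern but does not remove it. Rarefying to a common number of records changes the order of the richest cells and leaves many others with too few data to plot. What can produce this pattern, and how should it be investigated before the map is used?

Uneven sampling is the likeliest cause, in method as well as amount. A cell with a grab survey identified by specialists can hold hundreds of species, while its neighbour has only fish trawls or bird sightings. Rarefying cannot equalise those, and the reshuffled ranks and sparse cells point to sampling.

Map sampling events and datasets per cell, and plot richness against events on log axes. Then break down about five hotspots and their poor neighbours by provider, taxon, method and decade, and remove each hotspot's largest dataset. If the contrast collapses, restrict the map to comparable groups, methods and periods.

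Next, look for false hotspots where many records share one coordinate, such as a regional centroid or marine station. These pass routine checks, so exclude positions less precise than your cells.

Gaps can also come from cleaning or missing data. Compare counts before and after each filter, since depth and land checks can discard valid seabed and coastal surveys, and restore those. Rejecting everything deeper than the gridded seabed can be especially costly on the shelf, where small errors may fail whole bottom stations. This doesn't hold everywhere, so map the rejected records against your gaps. For richness, just flag them, and separately exclude gross mismatches, such as records deeper than 500 m located on the shelf. Check whether the surveys behind the published accounts are in your download at all.

Then compare cells at equal sample coverage, using events in iNEXT, and show undersampled cells as insufficient data. Trust hotspots that survive dropping individual providers. If too few cells qualify, pool by habitat or subregion, or present the map as recorded species alongside effort.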